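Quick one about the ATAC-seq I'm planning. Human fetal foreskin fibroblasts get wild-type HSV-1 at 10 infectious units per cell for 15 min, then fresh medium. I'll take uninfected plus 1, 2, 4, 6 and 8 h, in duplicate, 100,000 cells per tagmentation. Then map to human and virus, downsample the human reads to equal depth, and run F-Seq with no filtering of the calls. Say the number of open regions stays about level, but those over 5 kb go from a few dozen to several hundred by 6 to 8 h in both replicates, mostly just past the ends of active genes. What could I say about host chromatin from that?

Let's follow the DNA. We start with infected cells, lose any that detach, and let Tn5 cut whatever is exposed in the remaining nuclei. Could dying cells supply the long regions? Their stripped DNA would give reads across the genome, raising background and weakening peaks. To explain our result, it would have to be exposed selectively just past active genes in both replicates. That is implausible, and extensive death is unlikely by 6 to 8 hours anyway.

Next, our fragments share the library with replicating viral DNA, which is very accessible and will take a growing fraction of reads. Mapping to both genomes removes those, and downsampling equalises human depth. We need enough unique human fragments at late times, but a thin library would tend to break long regions up.

Finally, F-Seq turns read density into intervals. Unfiltered calls include weak ones, and a background shift can join neighbours across the 5 kb cutoff. That could move the exact count, but hardly produce a roughly tenfold rise concentrated downstream of active genes. Coverage plots aligned at gene ends will show the broad signal directly.

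So we can say that HSV-1 infection induces extended stretches of accessible host chromatin, mainly downstream of active genes, by 6 to 8 hours, while the total number of open regions changes little. That is a relative, population-level measurement, and a level count doesn't mean every other site is unchanged. The pattern fits transcription running on after failed termination, but we'd need matched nascent RNA to make that link.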